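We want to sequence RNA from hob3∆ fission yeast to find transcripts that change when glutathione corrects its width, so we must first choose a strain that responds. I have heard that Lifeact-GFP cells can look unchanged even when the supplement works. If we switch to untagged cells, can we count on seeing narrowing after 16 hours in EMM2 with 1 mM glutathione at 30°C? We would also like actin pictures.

Use untagged hob3∆ dug1∆ cells, which you can expect to narrow to roughly wild-type width under those conditions. Dropping the tag alone will not work, because cells with intact Dug1 do not narrow.

Measure septal width with calcofluor, including untagged hob3∆ and wild type, and calculate untreated minus treated width for each strain. The deletion corrects much of the defect itself, so it needs its own untreated control. For actin pictures, phalloidin is worth trying, though success is not assured. Sequence the treated and untreated untagged double mutant.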